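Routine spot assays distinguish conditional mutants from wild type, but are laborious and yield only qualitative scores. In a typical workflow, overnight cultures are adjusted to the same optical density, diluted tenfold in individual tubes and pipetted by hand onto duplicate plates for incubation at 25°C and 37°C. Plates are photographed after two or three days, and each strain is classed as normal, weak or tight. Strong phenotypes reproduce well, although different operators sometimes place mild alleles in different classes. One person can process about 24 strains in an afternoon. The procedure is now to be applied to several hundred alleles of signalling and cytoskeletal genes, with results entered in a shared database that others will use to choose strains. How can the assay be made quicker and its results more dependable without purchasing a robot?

Move the assay into 96-well plates, spot with a hand-held pin replicator, and replace judgement by eye with measured growth relative to controls on the same plate. One person should then manage a few hundred strains in an afternoon.

Array the collection once as glycerol stocks, with wild type, a known weak allele, a known tight allele and a blank on every plate. Varying the blank's position identifies each plate and its orientation. Grow 150 µl cultures to saturation at 25°C, usually two days, which evens out density enough to skip individual adjustment. Flag poor growers for separate handling. Resuspend, make three tenfold dilutions with a multichannel pipette, and stamp each onto its own rectangular agar plate. Without a replicator, multichannel spotting of 3 µl works well. Pour plates level, at a fixed volume, and dry them consistently, because wet agar makes spots run.

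Incubate every strain at 25, 30, 35 and 37°C, checking the incubators with a thermometer. Intermediate temperatures help rank alleles and catch any that the endpoints miss. A yeast mutant with an altered PI(4,5)P2-binding domain, for example, can fail at 35°C yet grow at 37°C, possibly because heat raises the level of that lipid. Photograph at fixed times, such as 24 and 48 hours, using a mounted camera with locked exposure or a flatbed scanner. Measure background-subtracted spot intensity in Fiji at a dilution where wild type has not saturated. Divide by wild type on that plate, then by the same ratio at 25°C, to separate temperature sensitivity from general sickness. Edge spots grow larger, so fill the border with a spare strain.

Run three independent cultures on different days, ideally in different positions. Before scaling up, have two operators test about 24 familiar strains, and use their agreement to set class boundaries and choose the most informative dilution. Store scores at each temperature, variation, images, construct, medium and timing in the database, and label borderline alleles as such. Give the restrictive temperature as the one where relative growth is reproducibly worst. Enter strains that passed only the old assay as "grows at 25°C and 37°C; intermediate temperatures untested".

If you have a plate reader, liquid growth curves resolve mild alleles better, but handle only one temperature per run, so reserve them for the borderline cases.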